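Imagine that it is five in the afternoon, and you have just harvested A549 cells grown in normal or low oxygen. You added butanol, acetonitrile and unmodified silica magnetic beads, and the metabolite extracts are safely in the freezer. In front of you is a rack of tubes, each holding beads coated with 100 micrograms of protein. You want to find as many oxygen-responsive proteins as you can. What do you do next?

Most of you would add trypsin, leave the rack on the bench and go home. Your search results would even congratulate you, with hardly any missed cleavages. But which peptides were scored? Only those that came off the beads were, so the digest that finds the fewest proteins can win that contest.

Stay another hour, and you can expect something like a quarter more proteins. Add 100 microliters of rapid digestion buffer with 5 millimolar TCEP and 20 millimolar chloroacetamide. Put in 10 micrograms of rapid trypsin, making sure it is the heat-stable kind. Shake at 1,000 rpm for 40 minutes at 60 degrees Celsius. Then take the supernatant, add 50 microliters of 2.5 percent trifluoroacetic acid, and desalt.

Why does it help? Perhaps heat opens the clumped protein, but that is a guess, and the recipe has not been widely tested. Try both approaches on your own cells, four tubes each with equal protein, and let identifications, coverage and reproducibility pick the winner.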